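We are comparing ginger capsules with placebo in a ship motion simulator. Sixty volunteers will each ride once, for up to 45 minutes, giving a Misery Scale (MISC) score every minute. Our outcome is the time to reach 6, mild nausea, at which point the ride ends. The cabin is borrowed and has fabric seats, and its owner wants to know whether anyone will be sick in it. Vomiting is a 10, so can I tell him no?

MISC scores put symptoms in order, but say nothing about the time between them. Someone can hold steady for minutes, reach 6, and retch or vomit within 30 seconds, before your next question. Tell the owner to expect it.

Multiply the number of riders by a planning risk of roughly 6–25% per single session. For 60 riders, that is about 4 to 15 people retching or vomiting. Base your seat covers, bags, cleaning time and consent form on 15.

If he cannot accept that, end each ride at the first score of 5 or higher, or at 4 for more caution, and redefine your outcome to match. These earlier stops are untested, so you still cannot promise him a clean cabin. Under either rule, have riders announce changes at once, and never prolong a ride because the scores look stable.

The range rests on thin evidence from fore-and-aft motion, and ship motion may differ. Pilot your rule and count events after the cabin stops as well. Even zero cases in n riders leaves room for a risk of about 3/n.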